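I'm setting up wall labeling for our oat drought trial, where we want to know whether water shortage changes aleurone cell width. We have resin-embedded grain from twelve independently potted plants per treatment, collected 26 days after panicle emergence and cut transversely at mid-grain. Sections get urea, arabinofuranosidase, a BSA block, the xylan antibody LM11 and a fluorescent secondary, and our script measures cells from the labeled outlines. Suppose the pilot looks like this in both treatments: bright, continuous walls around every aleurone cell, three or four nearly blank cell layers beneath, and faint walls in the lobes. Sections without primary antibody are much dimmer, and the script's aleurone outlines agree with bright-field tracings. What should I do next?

Your measurement needs only the walls around the aleurone cells, so what matters is whether anything between the grain and the script could shift those outlines differently in the two treatments.

Dehydration and embedding come first, and they can shrink tissue. Droughted grain might respond a little differently, but thick aleurone walls should hold their shape fairly well, and you describe nothing suggesting collapse. An oblique cut would exaggerate width, although transverse sections at mid-grain, where there is little taper, should keep that error small. Position within the section matters more, because aleurone cells change shape toward the crease.

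Next, urea and arabinofuranosidase expose the xylan backbone for LM11. In the blank layers, xylan could be scarce, hidden behind mixed-linkage glucan, or lost during washing. Those possibilities would matter if you were comparing wall composition or measuring starchy endosperm. Here, every aleurone cell has a complete outline, including its inner wall, so none should drop out of the count. Adding lichenase might brighten the neighbors, but it would supply no boundary you need and could make the aleurone harder to pick out.

The fluorescence could also come from wall phenolics or stray secondary antibody, but your much dimmer controls argue against either dominating. Finally, a bright wall can spread in the image and make the cell look narrower, or the script can merge adjacent cells. Agreement with bright-field tracings in both treatments answers those worries directly.

I would go ahead and label the full trial with the protocol unchanged, keeping the imaging and script settings from the pilot. Measure the same region away from the crease in every grain, and compare plant averages, so that your sample size is twelve per treatment. I am confident the labeling is good enough to compare aleurone width at 26 days, and you do not need to explain the blank layers before starting.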